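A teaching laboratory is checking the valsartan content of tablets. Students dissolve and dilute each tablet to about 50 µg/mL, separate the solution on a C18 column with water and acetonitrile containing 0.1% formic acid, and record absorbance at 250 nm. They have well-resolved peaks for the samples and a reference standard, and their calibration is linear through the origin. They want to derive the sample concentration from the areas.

Choosing formic acid by habit has a drawback in Jet Stream electrospray, where most sartans can yield about tenfold more [M+H]+ signal with 1 mM ammonium fluoride. Here the detector measures absorbance, so electrospray ion yield never enters the calculation, and formic acid remains suitable. Absorbance is proportional to concentration. At fixed flow and injection volume, integrating the peak therefore gives area = k × concentration. Sample and standard share the same k, which cancels on division. Thus, sample concentration = standard concentration × sample area / standard area.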